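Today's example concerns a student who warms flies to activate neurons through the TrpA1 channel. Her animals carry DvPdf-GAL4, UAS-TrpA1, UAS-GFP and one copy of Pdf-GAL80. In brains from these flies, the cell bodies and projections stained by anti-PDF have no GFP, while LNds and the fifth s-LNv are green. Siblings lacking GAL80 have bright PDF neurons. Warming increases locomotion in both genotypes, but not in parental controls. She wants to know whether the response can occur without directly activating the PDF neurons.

Subtract the PDF neurons and read the result as usual: activating the driver's remaining cells is enough to increase locomotion. When would that subtraction mislead us? It fails when a cell escapes repression, probably because it has too little GAL80 for its GAL4. With this same driver, one copy of Cry-GAL80 leaves PDF-positive s-LNvs expressing even though they contain CRY. But she used Pdf-GAL80, which does block this driver there, and her experimental genotype shows dark PDF cell bodies and fibres. She needs no extra repressor and can report her conclusion.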